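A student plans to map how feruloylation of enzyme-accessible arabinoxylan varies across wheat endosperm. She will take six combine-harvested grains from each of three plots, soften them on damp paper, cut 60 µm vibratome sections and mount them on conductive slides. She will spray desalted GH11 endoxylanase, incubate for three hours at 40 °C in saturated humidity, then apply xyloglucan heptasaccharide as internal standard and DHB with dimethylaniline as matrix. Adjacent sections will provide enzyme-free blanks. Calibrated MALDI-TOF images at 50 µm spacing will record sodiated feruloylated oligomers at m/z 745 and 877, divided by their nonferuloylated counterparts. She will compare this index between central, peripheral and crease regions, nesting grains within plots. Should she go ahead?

The masses are the easiest thing for me to check. Sodiated oligomers of four and five pentoses fall at m/z 569 and 701, and one ferulate adds 176, giving about 745.22 and 877.26. However, sodiated palmitoyl-dilinoleoyl glycerol, a major wheat triglyceride, falls at 877.73. Separating that gap needs a resolving power of several thousand, which a reflector TOF should provide, and the enzyme-free blanks would reveal interference. I think oil is adequately covered.

Diffusion could matter, because small sugars can travel millimetres in three hours in free water. A humid section without pooled liquid should allow much less movement, and she is comparing broad regions. The ferulate esters should also survive such mild incubation.

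I am less comfortable about how much enzyme stays active. Wheat contains the xylanase inhibitors TAXI and XIP, at roughly a few hundred micrograms per gram. A 60 µm section carries around 8 mg of tissue per square centimetre, and therefore perhaps one to a few micrograms of inhibitor. A sprayed enzyme dose could easily be in the same range. Many GH11 enzymes bind these inhibitors tightly, nothing in her preparation removes them, and they are enriched towards the outer layers. Digestion could therefore approach completion centrally while stalling near the periphery and crease.

Would her ratio cancel this? It would if all products fell equally, but partial digestion favours accessible, lightly substituted stretches and leaves longer fragments, so feruloylated and plain oligomers need not fall together. The xyloglucan standard is added after digestion, and the blanks contain no enzyme, so neither would expose the bias.

I would go ahead with one precaution: run an enzyme dose series on adjacent sections and use a loading at which both yield and index have plateaued in all three regions. I am moderately confident that the risk matters, since it depends on her particular enzyme, but uneven inhibition could otherwise pass for a feruloylation gradient.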